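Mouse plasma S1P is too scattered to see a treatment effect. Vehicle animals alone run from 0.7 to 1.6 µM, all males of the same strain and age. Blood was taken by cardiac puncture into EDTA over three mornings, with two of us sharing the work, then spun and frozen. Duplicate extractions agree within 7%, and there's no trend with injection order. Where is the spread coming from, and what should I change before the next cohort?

The spread most likely arises during collection and processing, since your duplicates and injection order largely clear the assay. I'd suspect these causes, in order:

1. Platelets release S1P during slow or partly clotted draws. Preload the syringe with a small, fixed volume of EDTA, draw a consistent volume and mix immediately.
2. Red cells release S1P while blood waits or when they lyse. Use a 23 to 25 gauge needle, pull gently, remove it before emptying, and spin within 15 minutes, keeping tubes chilled.
3. Platelets carried into the plasma break on freezing. Spin at 2,000 g for 10 minutes at 4 °C, stay well above the buffy coat, then respin the plasma at 10,000 g for 5 minutes.

First, plot your existing values by operator, morning and bleed order. Then check spare aliquots for haemoglobin at 414 nm and platelet factor 4. If either tracks S1P, that points to haemolysis or platelets respectively, while higher values in tubes that waited longest suggest delay.

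Before the next cohort, try the revised protocol on about six mice, with one person bleeding and the other processing. Keep anaesthesia, fasting and time of day fixed, and balance treatments across mornings. If the spread persists, try vena cava collection, and size the groups from the variation that remains.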